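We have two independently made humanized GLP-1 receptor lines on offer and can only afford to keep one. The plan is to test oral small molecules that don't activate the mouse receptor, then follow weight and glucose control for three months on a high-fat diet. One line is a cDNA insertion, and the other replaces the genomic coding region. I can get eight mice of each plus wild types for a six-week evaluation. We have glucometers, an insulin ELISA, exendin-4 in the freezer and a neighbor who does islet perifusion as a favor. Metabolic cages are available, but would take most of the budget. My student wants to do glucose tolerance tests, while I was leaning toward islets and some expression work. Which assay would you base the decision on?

I'd base it on glucose tolerance after an oral dose of one of your small molecules, so your student wins, provided the test includes the drug. Exendin-4 activates both species' receptors, and untreated glucose tolerance can look nearly normal with a poorly expressed receptor. If your compounds are unproven in vivo, buy orforglipron as the reference.

1. Use the first week or two for acclimation, handling, weights and fasting glucose, matching age, sex and background as closely as possible.

2. Over the next three weeks, give each mouse vehicle, a low dose and a near-maximal dose in randomized order, a week apart. Fast for five to six hours, gavage early enough to reach peak exposure, and inject 2 g/kg glucose intraperitoneally, which avoids gastric emptying effects. Read glucose at 0, 15, 30, 60 and 120 minutes, and insulin at 0 and 15. Wild types should not respond, and the low dose is likeliest to separate the lines.

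3. In the final week, dose daily before lights out and weigh mice and food against a vehicle run-in. Weight loss depends largely on brain receptors, which islets cannot tell you about, and a balance will do instead of metabolic cages.

4. At the end, freeze hypothalamus, hindbrain and islets for qPCR. Call in the perifusion favor if the lines tie or the insulin results are puzzling.

Keep the line with clear glucose lowering and reduced food intake, whose vehicle values resemble wild type. If one fails to respond, try exendin-4 intraperitoneally at the lowest dose that reliably lowers glucose in your wild types, and at about five times that. A customary 10 µg/kg could drive even a less sensitive receptor to a full response. Normal responses at both doses point toward compound exposure or potency, while a weak response, even at the low dose alone, points toward the allele.

If they tie, I'd take the genomic replacement, which is more likely to preserve normal regulation. Before ordering, ask both providers whether the selection cassette was removed and confirm that you are getting homozygotes.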